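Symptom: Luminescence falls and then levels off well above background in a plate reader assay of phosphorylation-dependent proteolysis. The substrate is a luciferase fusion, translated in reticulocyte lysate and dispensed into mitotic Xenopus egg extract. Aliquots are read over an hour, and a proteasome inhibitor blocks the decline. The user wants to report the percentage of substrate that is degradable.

Taking the plateau at face value could understate that percentage. Phosphates acquired during translation can hasten conversion to a hyperphosphorylated form that survives in extract and still glows. Split the translation and treat half with alkaline phosphatase beads for 30 minutes at 37°C, checking by immunoblot for collapse to the fastest band. Put both halves through desalting spin columns, removing the beads, then assay them in the same extract, each normalized to time zero. A lower plateau after treatment indicates bias. Only one protein supports this explanation, so discontinue treatment if the curves agree.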